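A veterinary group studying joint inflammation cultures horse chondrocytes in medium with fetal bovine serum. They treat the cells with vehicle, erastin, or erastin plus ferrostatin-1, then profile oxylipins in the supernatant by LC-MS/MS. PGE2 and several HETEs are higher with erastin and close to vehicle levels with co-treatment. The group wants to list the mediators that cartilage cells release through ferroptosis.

A quick reading would put every elevated lipid on the list, although some may never have been released and others may only appear to be rescued.

**1. Why can a return to vehicle levels mislead?**

Ferrostatin-1 can reduce prostaglandin output from healthy cells, possibly because ordinary synthesis needs lipid peroxides. If erastin doubled output and ferrostatin-1 halved it in any cell, co-treatment would match vehicle with the doubling fully intact. Basal suppression is known from mouse fibroblasts, so its size in horse chondrocytes has to be measured.

**2. What should the group run and calculate?**

They should run vehicle (V), erastin (I), ferrostatin-1 alone (F), both drugs (IF), and medium without cells (M) side by side in independent preparations. Serum and incubation time must match, and cell numbers and death should be recorded.

After checking that F is above the quantification limit, they compare it with V. If suppression is negligible, the ordinary reading of rescue stands. The decisive comparison is I/V against IF/F, tested as the erastin-by-ferrostatin interaction in a two-way ANOVA on log concentrations. An IF/F close to one and clearly smaller than I/V shows blockade beyond the basal effect. Similar ratios leave the question open. Absolute concentrations and confidence intervals belong in the report.

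**3. What else must a lipid satisfy to make the list?**

Its level in I must exceed M as well as V. Serum supplies oxylipins that living cells consume, so a HETE that rises above V without passing M may simply have been left behind by dying cells.

The group should then confirm candidates with a second inducer, such as RSL3, and with FSP1 overexpression judged against its own uninduced baseline. They must measure the lipid each time, because Ptgs2 mRNA does not demonstrate release. Both rescues stop peroxidation along with death, so neither proves that death itself is required.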